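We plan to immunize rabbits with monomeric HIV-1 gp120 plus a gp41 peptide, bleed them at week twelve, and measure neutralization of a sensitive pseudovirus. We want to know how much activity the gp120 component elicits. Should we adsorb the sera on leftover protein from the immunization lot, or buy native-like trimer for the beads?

Adsorbing on a subunit can mislead when binding depends on the rest of an assembly. The synaptic protein gephyrin similarly forms no stable complex with its partner collybistin as purified trimers, needing larger oligomers or lipids. In infection, broad N332-dependent plasmas may escape gp120 depletion, an inconsistent finding that mappers should check with single and double glycan knockouts in several strains.

But that requires antibodies raised against something the adsorbent lacks. Your rabbits will never meet a trimer, and your beads will carry their very immunogen, glycans included.

Use the leftover gp120. Adsorb three or four times, confirm removal by ELISA, and compare neutralization titers with those of mock-adsorbed serum.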